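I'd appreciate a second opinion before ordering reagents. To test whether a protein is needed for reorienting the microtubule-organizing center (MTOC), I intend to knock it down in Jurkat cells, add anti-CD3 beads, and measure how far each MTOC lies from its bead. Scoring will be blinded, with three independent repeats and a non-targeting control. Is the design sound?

Keep the blinding and controls, but change the stimulus. Jurkat cells can engulf anti-CD3 beads, so a short distance may mean an internalized bead. The evidence that they do so efficiently is only a passing observation, but you shouldn't assume that uptake is rare without showing it. A flat surface cannot be engulfed.

Coat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C. Incubate 1 × 10^5 cells with 1 µg/ml anti-CD3 (UCHT1) on ice for 20 minutes, then transfer them to the chambers for 15 minutes at 37°C. Fix in warm 4% paraformaldehyde for 20 minutes and stain the MTOC.

Take z-stacks of random fields and score every cell, reaching at least 70 per condition. A cell counts as polarized if xz and yz views place its MTOC both centrally and at the glass. Base any numerical cutoff on cells attached to a non-activating surface. Since spreading flattens cells, consider reporting MTOC height divided by cell height too. Order the chambers and run your knockdown comparison on glass.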